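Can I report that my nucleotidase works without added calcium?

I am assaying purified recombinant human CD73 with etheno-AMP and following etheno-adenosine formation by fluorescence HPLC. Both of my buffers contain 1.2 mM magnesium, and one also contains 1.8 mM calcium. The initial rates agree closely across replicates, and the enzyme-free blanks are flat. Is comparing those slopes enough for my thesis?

Yes. Extra work is needed when several enzymes act in sequence. In the mixture shed by bladder lamina propria, for example, chelating calcium while retaining magnesium can speed ATP breakdown yet block ADP breakdown. Laboratories differ on this, so test each step if you ever use tissue fluid.

You have one purified enzyme performing one reaction, with no intermediate to accumulate and no second route to the product. Fit the linear portions, report their slope ratio with a confidence interval, and state that added calcium is unnecessary under these conditions.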